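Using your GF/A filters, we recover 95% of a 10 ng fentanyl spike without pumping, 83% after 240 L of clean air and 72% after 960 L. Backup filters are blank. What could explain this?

If the filters are untreated, my best bet is that fentanyl is degrading on the glass as air passes through. The mechanism isn't certain, but reactive silanol groups probably contribute, and masking them by silanizing largely prevents the loss. Untreated PTFE, PVC and quartz can lose fentanyl too.

In a fume hood, swirl the filters in Sigmacote for one minute per side, dry on foil and bake at 100 °C for 45 minutes. Leave them in the hood overnight, rinse twice in ultrapure water and repeat the bake. If yours are already silanized, suspect incomplete treatment and make a fresh batch.

Ozone could also contribute, since fentanyl is a tertiary amine and ozone passes through particle filters into otherwise clean air. Evaporation comes next, especially if you spiked the free base. Blank backups argue against particle breakthrough, but glass fibre is an unreliable vapour trap, and the missing 1 to 2 ng might be undetectable if only partly caught. Finally, pumping might make the drug harder to extract or add ion suppression. Deuterated standard added before extraction should correct for suppression, but not for sampling losses.

First, run triplicates at 960 L on your current and freshly silanized filters, aiming for at least 90% of unpumped spikes held for the same eight hours. If the loss persists, reanalyse your extracts for fentanyl N-oxide and norfentanyl, as an increase with air volume would support oxidation. Then try an ozone scrubber upstream and, separately, fentanyl citrate on filters pretreated with citric acid. Put an XAD-2 or similar sorbent tube behind the current setup, rinse the holders separately, and include blank filters spiked after pumping.

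Recovery restored by the scrubber means oxidation, while fentanyl on the sorbent or holder means evaporation. Acid treatment should help with both, because protonated fentanyl is less reactive and far less volatile, but check heroin stability if you measure that too. Low recovery from filters spiked after pumping, or more drug in a second extraction, points to the analysis. In that case, try methanol with 0.1% formic acid and 15 minutes of sonication. Keep the scrubber for diagnosis only, as it would remove particles in the field.

Solution spikes may exaggerate the loss from real powder particles, so I wouldn't apply a correction factor yet. If nothing fixes it, change filters every two hours, where you have shown 83% recovery, and report that possible low bias.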